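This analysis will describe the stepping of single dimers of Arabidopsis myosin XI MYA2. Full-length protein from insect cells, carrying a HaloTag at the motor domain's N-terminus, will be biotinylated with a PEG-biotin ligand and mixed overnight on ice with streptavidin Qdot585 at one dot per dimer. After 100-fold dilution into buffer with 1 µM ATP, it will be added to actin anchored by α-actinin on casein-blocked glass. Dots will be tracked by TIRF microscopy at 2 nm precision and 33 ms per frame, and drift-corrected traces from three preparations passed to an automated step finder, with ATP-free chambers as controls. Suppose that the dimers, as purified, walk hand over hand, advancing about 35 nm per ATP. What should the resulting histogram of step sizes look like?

I first need to ask what the dot follows. It sits on a motor domain, and in hand-over-hand walking each head stays put for one 35 nm advance, then swings about 70 nm during the next.

Could the dot hinder that swing? It is roughly 15 to 20 nm across, but is flexibly attached away from the actin-binding face. It diffuses across a step's length in well under a millisecond, so drag is negligible, and actin's helical repeat largely sets the landing site.

Could one multivalent dot capture both biotinylated heads? That is plausible at this mixing ratio, but tethered heads would struggle to span 35 nm. I would expect such molecules mostly to stall or detach, reducing usable runs, though some might give short steps. If those are common, I would lower the biotin labelling fraction.

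At 1 µM ATP, dwells should last roughly hundreds of milliseconds or more, so few steps will merge at 33 ms per frame.

I expect a main peak near 70 nm, twice the dimer's advance per ATP. The alternating zero steps are invisible, so each dwell spans two ATP cycles. A few missed dwells may add counts near 140 nm.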